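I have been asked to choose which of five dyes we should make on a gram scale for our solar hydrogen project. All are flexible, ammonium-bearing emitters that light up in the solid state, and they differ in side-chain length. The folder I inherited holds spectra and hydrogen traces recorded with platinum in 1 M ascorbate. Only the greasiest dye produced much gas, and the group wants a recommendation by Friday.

Before I rank anything, I need to know which dyes were actually particles in those vials. These molecules work when packing restricts their motion. I cannot count on all that ascorbate to salt them out, because it can dissolve them instead. The apparent winner might just be the least soluble.

I will give each dye its own sodium iodide titration in our donor solution, spanning zero to beyond 25 mM. Iodide is diffuse enough in charge to pair with the ammonium groups, and platinum can still evolve hydrogen in its presence. Once the fluorescence yield stops climbing and the microscope shows particles, I will repeat the gas measurement in replicate, beside a water-only addition. Filtering afterwards and testing both portions will tell me whether the solid is responsible.

Every sample must be assembled quickly at the same temperature. A heated, slowly cooled preparation might be ten times slower and scramble my ranking, although that penalty is known for just one family. I will compare both preparations for our leading candidate.

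My recommendation will rest on the new hydrogen rates, since brightness alone cannot predict them.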